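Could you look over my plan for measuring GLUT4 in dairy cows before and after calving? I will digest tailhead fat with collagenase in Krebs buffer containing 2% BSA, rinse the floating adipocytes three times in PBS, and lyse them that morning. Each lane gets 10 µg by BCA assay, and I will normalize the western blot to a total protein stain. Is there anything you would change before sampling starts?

Yes, take BSA out of every isolation buffer, including the digest. Your cells go straight to lysis, and three rinses will not reliably clear it. Adipocytes hold so little protein that leftover albumin inflates both the BCA reading and the stain, making GLUT4 look low. It can also bind antibodies at 60–65 kDa, passing for GLUT4 at about 54 kDa.

Yield seems to hold up without BSA, but the evidence is thin. Digest halves of one practice biopsy with and without it, compare cell recovery, and probe both lysates for albumin.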